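When a signal goes missing, where do you look first? Think of someone who homogenizes worms without detergent and spins out the debris. Membranes go down too, taking bound proteins along. A protein that has merely shifted into that pellet now looks scarce on the blot.

Or think of someone who stains a bacterial film and reads the dye released by ethanol. Some films hold on to extra dye, and their stronger staining goes unnoticed until acetic acid frees it. For both people, the answer is still in the vessel they were about to throw away.

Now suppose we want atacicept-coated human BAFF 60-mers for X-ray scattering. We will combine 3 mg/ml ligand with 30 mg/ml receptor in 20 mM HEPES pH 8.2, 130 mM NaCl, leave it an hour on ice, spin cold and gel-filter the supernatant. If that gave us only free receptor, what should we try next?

Notice that we would be judging the whole reaction from the portion we transferred. Material that sticks or settles never gets counted, so success can look like failure. Our pellet is the worm debris, or the stained vial, and it holds virtually all the complex. Seeing it, you might decide that a two-armed receptor has permanently crosslinked the ligand, and spend weeks making a one-armed version.

You can't rescue this with acid or boiling, because you need intact particles. Fortunately, this complex comes out of solution on ice and goes back in at room temperature. We don't know why. So warm an aliquot first and watch whether it clears. Then redissolve the cold pellet in the same buffer and run size exclusion with column, buffer and collector all at room temperature. Take the early peak and keep it off ice. Only if warming fails should you try dilution, more receptor or a monovalent binder.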